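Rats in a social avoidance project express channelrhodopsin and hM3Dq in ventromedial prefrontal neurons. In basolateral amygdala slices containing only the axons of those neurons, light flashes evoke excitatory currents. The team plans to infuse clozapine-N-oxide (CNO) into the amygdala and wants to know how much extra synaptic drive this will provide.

Measure the direction of change before assuming any gain. Mean current is approximately Npq, the product of release sites, release probability, and current per vesicle. With N and q fixed, 100 × (CNO − baseline)/baseline gives the percentage change in p. Excitation of cell bodies appears nowhere in this relation, and Gq signaling at terminals can push p either way. Here, tentatively expect currents about a third smaller, although support is slim and findings vary among labs. Record before and during 10 μM CNO, include channelrhodopsin-only controls, and claim activation only if a two-sided test supports an increase.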